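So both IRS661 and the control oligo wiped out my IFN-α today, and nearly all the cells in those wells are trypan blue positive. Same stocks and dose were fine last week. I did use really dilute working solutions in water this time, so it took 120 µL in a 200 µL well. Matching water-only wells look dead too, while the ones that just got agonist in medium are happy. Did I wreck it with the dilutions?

Yes, almost certainly. With 120 µL of water in a 200 µL well, the medium fell to about 40% of its normal osmolarity, enough to swell and kill the cells. Your dead water-only wells show that this happened without any oligo. Today's loss of IFN-α therefore tells you nothing about inhibition, and there's no reason to suspect the stocks.

For the repeat:

1. Make the working solutions at 20 times the final concentration and add 10 µL per 200 µL well, keeping water to 5% or less. For example, 1 µM final needs a 20 µM working solution.
2. If you prefer a larger addition, dilute the concentrated stock in culture medium just before use. Go back to the original stocks, since today's solutions are too dilute.
3. Use fresh cells, keep last week's dose and timing, and match the amount of water across all wells, including the agonist control.
4. Check viability at harvest before spending an ELISA plate on the supernatants.

You should see healthy cells throughout, with the vehicle plus agonist wells making about as much IFN-α as those given agonist in medium.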